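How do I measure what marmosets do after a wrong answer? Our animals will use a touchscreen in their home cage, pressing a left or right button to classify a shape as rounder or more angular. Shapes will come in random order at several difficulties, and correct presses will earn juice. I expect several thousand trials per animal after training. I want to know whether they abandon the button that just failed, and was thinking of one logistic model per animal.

An animal that stays on one side for a while makes its errors on that side and then chooses it again, so it can appear to repeat errors without reacting to them. This is the likely reason that trained mice show error repetition in pooled fits, although their engaged trials lean toward switching. That reversal is known in head-fixed male C57BL/6J mice turning a wheel, with random sequences and no session intercepts. For marmosets, treat it as something to check.

1. Within sessions, set win_k to the choice k trials ago (right +1, left −1) if it earned juice, and zero otherwise. Set err_k similarly for errors.

2. For each animal, fit logit P(right) = bias + shape terms + Σ(a_k·win_k + b_k·err_k) over seven lags. A negative b_k indicates switching.

3. Look for positive b_k that stay level across lags, and for repetition that increases over consecutive errors. If neither appears and bias and engagement are steady, pooling is reasonable. If either appears, continue. Session intercepts cannot absorb episodes inside a session.

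4. Infer engagement trial by trial. A GLM-HMM, meaning a hidden Markov model whose states each have a logistic choice model, is workable, though not shown to beat simpler corrections. Supply stimulus and bias inputs and use multiple initialisations. Begin with two states and compare one to four on held-out sessions.

5. Recognise engaged states by their steep psychometric curves, never their error weights. Assign trials at a posterior of 0.8 and check nearby values.

6. Refit in each state, sorting both the current and past trials by state and retaining their original lags. Engaged errors may be scarce, which limits precision.

7. Simulate animals that move between states but have no history effects, and rerun the entire procedure. Removing repetitive runs could create switching, and this measures how much.

Publish the state-specific weights next to the pooled ones, and say that engaged marmosets abandon the failed button only if they switch more than the simulated animals do.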